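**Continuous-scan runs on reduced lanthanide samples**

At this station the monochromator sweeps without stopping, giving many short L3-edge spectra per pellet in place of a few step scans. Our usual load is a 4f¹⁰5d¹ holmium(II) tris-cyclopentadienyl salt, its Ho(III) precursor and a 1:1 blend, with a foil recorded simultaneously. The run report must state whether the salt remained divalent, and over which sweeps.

1. Run all pellets with identical settings, an unfocused beam and vacuum, at 100 K or colder. Short sweeps alone are insufficient, because warm samples in a focused beam can oxidize in seconds.
2. Align sweeps to the foil, average consecutive blocks and normalize. Blocks reduce noise while preserving changes over time.
3. Take the second derivative of every block with the same grid and light smoothing. This exposes a trivalent shoulder, whereas the main peak moves only about 0.5 eV and is weak evidence in any scan mode.
4. Find the precursor's extra minimum near 8073 eV, below its peak near 8076 eV. Use your measured positions, since calibrations differ.
5. Confirm a weaker minimum in the blend. If you cannot see it, average more or sweep more slowly, because otherwise its absence from the salt means nothing.
6. Report blocks lacking the minimum at comparable noise as predominantly divalent, since reduction removes it. Its appearance signals Ho(III). Quote no purity without a mixture series, as the detection limit is unknown.
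7. Finish by exposing the salt to air and rescanning. A small rise to the trivalent peak position corroborates the assignment, although decomposition products may lack the shoulder.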